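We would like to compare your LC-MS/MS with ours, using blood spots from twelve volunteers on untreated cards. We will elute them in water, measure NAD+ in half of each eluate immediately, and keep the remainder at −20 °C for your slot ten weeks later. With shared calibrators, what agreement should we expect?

One half gets a long wait without being stabilised, and mixtures left that way can keep transforming. Protein droplets show the pattern, by a different mechanism, becoming harder to dissolve as they age.

Our halves would be the aged material. Expect them to read high, perhaps double or more, which you might wrongly blame on our instrument. Although NAD+ drops on cards, it can rise about 1.5- to 2.7-fold in frozen water eluates, probably through enzymes that survive drying. This is also why a high stored reading cannot exclude deficiency.

Please use guanidinium-coated cards, or add two volumes of acetonitrile, to 67%, before splitting and freezing. Then remeasure a retained portion on our day, looking for 85–115% of your original value.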